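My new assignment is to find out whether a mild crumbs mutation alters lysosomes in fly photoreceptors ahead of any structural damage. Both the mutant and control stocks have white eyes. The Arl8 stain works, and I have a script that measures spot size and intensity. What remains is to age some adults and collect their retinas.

Most people would put these fragile flies on a softly lit shelf, and I nearly did. But the change I am looking for needs light. Even normal Arl8 alignment is unreliable without bright days, so a negative result from that shelf would tell me little.

I will let dark nights prevent the damage. My flies will have five days at 25°C with dietary carotenoids, each day split equally between darkness and 2,100–2,500 lux at vial height. That is well within the ten days this mutant stays intact. Leaving the lamps on overnight would make the controls cluster and erase my comparison.

After dissecting both stocks six hours into the day, I will look for Arl8 rows in controls and sound, phalloidin-stained rhabdomeres in mutants. Only then will I run the script, expecting larger, brighter mutant spots.

I do not know how low the brightness could safely go, so the control rows will guide my lamp adjustments. Nor will I reuse this exposure for other genes without a pilot. It could wreck some retinas, and room light suffices for certain other readouts.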